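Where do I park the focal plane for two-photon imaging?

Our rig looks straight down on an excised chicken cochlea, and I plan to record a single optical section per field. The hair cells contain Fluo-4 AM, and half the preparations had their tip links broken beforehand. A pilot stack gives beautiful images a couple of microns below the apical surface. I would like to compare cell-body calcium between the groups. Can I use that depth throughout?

Best answer: Focus deeper, in the lower half of the cells. Your attractive plane cuts through dye that is apparently caught in organelles. That dye remains fluorescent when transduction ends, even with short loading at room temperature, and can make the groups look identical.

Take a stack from each group, locate the apical puncta, and choose a plane below both them and the soma's midpoint, but above the basal pole. Match relative depth and settings across preparations, then divide treated mean intensity by control. Down there, losing tip links should cut fluorescence by about half.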